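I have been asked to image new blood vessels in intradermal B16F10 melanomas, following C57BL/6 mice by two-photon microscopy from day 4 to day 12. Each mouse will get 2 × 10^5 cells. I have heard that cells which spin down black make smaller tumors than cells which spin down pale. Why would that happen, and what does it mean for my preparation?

The size difference is real at day 12 in this model, for at least one stock. Black pellets come from dishes around 80–100% confluent, so overgrowth probably causes both the color and the weak growth, though I cannot say whether crowding or spent medium is responsible. I can act without settling that. A viability count alone would let dark cells through, so I will split about daily, harvest before passing 80%, and inject only gray to white cells that are at least 95% viable. If they turn black, I will thaw afresh.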